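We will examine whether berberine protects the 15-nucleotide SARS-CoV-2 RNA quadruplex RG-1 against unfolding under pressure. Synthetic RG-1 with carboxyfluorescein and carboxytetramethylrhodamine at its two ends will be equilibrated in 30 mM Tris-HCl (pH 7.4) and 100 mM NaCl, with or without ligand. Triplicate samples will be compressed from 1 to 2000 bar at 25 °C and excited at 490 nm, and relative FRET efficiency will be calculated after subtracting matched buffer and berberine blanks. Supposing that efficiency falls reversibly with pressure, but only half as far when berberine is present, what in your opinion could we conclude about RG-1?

Folding into a quadruplex brings the ends of RG-1 close together, allowing fluorescein to transfer energy efficiently to rhodamine. Pressure favours states with a smaller total volume, including their hydration water, so a reversible fall in FRET indicates an equilibrium shift towards more open conformations. Berberine absorbs little at 490 nm, and the blanks account for its background emission.

Two dyes on only 15 nucleotides could shift the stability of the fold somewhat. However, the same labelled RNA is used with and without berberine, so that shift is shared. To create the difference, the dyes would have to be responsible for berberine's preference for the folded state, which is unlikely when terminal G-quartets already offer natural stacking sites for this flat cation. The labels bear mainly on the exact pressure at which unfolding occurs.

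You could conclude that pressure reversibly unfolds RG-1, at least partly, and that berberine stabilises the folded state against it, roughly halving the FRET loss up to 2000 bar in this buffer at 25 °C.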